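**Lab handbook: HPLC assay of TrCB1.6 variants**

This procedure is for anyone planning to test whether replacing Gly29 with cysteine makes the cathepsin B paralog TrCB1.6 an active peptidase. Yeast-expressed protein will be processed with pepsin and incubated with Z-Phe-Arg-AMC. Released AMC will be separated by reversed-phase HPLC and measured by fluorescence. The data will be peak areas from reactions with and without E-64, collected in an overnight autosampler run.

The overnight queue matters because restored TrCB1.6 is unstable, so reactions should be finished and quenched before loading. Also expect a product peak in E-64. Roughly a third of the activity persists at 100 µM, and requiring that peak to vanish would reject a working enzyme.

1. Prepare the mutant, its glycine parent and a pepsin-only mock identically. The controls reveal cleavage introduced by expression or processing.
2. Activate at pH 4 and room temperature with 1 U immobilized pepsin per 3.3 µg protein, stopping with 10 µM pepstatin A. Choose the duration from an early time course, because activity peaks within five minutes.
3. Compare fresh and held aliquots, since brief activation is not known to stabilize the enzyme. If activity fades, first try starting reactions immediately.
4. Incubate 70 nM enzyme with 25 µM substrate and 2 mM DTT for 30 minutes, at several pH values around the optimum of 6. Quench with acid and organic solvent so that queue position does not set reaction time. Quantify against AMC standards.
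5. Separately, preincubate 30 nM enzyme with 0.01 to 100 µM E-64 for 15 minutes. Hold the vehicle sample equally long, or decay will count as inhibition.
6. To check the remaining peak for other protease classes, keep E-64 present and pretreat mutant and parent with iodoacetamide in excess over DTT. Give separate aliquots a mix of serine, metallo and aspartic protease inhibitors confirmed to spare an active cathepsin B. Suppression by iodoacetamide alone supports a resistant cysteine enzyme. Purify a fresh batch if the mix inhibits, neither treatment inhibits or the parent is active.
7. Overlay the uninhibited chromatograms, because these answer the rescue question. If the mutant releases AMC while parent and mock remain at background, record activity as restored and enter the inhibition curve as a separate result.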